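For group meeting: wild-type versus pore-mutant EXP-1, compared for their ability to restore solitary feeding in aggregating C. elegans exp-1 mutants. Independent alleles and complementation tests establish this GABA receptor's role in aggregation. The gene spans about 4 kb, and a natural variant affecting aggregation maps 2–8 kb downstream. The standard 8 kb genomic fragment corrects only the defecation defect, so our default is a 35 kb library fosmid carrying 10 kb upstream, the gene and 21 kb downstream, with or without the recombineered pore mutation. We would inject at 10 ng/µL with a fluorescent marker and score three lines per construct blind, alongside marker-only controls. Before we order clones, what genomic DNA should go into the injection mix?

Solitary feeding will return only if a working receptor is made in the right cells. A dead pore and a missing enhancer both leave the worms aggregating, so your comparison depends on the wild-type construct rescuing.

The alleles and complementation tests settle the gene's identity, while three lines, blind scoring and marker-only controls address array variation and marker effects. The 8 kb fragment corrects defecation, so it encodes a functional receptor. Its failure on aggregation most likely reflects missing regulatory DNA, which fits the downstream variant.

Does the fosmid supply what is missing? It covers the variant interval with 13 kb to spare. However, that interval only locates a place where natural strains differ. Other necessary elements could be identical between strains and invisible to mapping. You have evidence of regulation at a distance, but nothing that sets its outer limit on either side. The fosmid may suffice, but if it doesn't, all six lines will aggregate and tell you nothing about the pore, even with defecation restored.

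Extending the coverage now is cheap, because overlapping DNAs can recombine as an array forms. Extra copies of neighbouring genes could affect behaviour, but they would be present in both arms. The more serious danger is that an added clone carrying exp-1 could supply or restore a wild-type pore in the mutant arm.

I would therefore inject the 35 kb fosmid, wild-type or pore-mutant, together with two overlapping fosmids, one extending farther upstream and one farther downstream, keeping the mixes otherwise identical. Choose flanking clones that overlap the central one by several kilobases but exclude the exp-1 coding sequence, and establish that the wild-type mix restores solitary feeding before you interpret the mutant.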